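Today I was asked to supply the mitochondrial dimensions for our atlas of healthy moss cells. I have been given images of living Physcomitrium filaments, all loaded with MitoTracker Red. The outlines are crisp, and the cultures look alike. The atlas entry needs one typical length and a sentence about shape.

I need cells that have never met the dye. It can make Arabidopsis mitochondria look larger and longer than protein markers do, and uniformly stained cultures would conceal such a shift. That limited evidence may not extend to moss, so I will check by comparing stained and mock-stained reporter cultures in the reporter channel. For the atlas, I will measure an unstained line stably expressing mitochondrial GFP and average the culture medians. Until then, I will label my numbers as stained lengths that may overestimate native length.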